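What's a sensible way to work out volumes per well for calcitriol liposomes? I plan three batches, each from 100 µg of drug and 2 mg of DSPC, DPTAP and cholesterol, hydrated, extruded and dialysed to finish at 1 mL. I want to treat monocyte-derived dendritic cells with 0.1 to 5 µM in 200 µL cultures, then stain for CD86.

Best answer: Your recipe tells you the starting amount, but two processing steps stand between that and the pipette. Oily compounds don't fit equally well into every membrane, and what doesn't fit gets removed. Assume that your calcitriol all stays, and you'll add too little and could miss any effect that it has on CD86.

With DSPC and cholesterol, about 2% stays, probably owing to tight chain packing, and going anionic changes nothing. Your stock would be about 5 µM, so the top dose would fill the whole well.

Swap DSPC for unsaturated DOPC to get about 60%, with similar size and zeta potential. Estimate the stock in µM as 2.4 × input in µg × fraction retained / final mL. That gives about 145 µM, or 7 µL per well at the top dose. Assay each dialysed batch by reversed-phase chromatography and adjust its volumes accordingly.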